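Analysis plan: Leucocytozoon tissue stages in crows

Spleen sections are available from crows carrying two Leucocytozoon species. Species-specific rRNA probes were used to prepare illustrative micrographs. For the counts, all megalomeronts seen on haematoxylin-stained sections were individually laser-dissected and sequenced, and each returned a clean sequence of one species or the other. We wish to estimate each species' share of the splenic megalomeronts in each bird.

Most analysts would start with A/(A + B), where A and B are the two species' counts, and we will do so too. That ratio misleads when counting depends on species probes, which may miss parasites in mixed infections despite good controls. Every specimen then needs an adjacent genus-probed section to expose the unassigned remainder. Our megalomeronts were located by ordinary staining and all were identified by sequence, so probe sensitivity never enters the counts. We will report the simple share for each bird with a binomial confidence interval.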